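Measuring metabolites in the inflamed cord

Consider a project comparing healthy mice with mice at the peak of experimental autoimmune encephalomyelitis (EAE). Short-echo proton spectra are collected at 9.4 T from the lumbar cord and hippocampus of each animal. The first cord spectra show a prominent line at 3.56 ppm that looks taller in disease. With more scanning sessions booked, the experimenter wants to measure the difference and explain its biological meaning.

The customary approach assigns this line to myo-inositol and treats a rise as gliosis, but it overlooks glycine. This neurotransmitter is roughly four times as abundant, relative to creatine, in lumbar grey matter as in hippocampus, and it appears to dominate the cord peak. Cord lines are broader than the 15 Hz gap between the two signals, so neither inspection nor integration separates them. Of the following steps, the second matters most.

1. Position the voxel consistently in grey matter, since glycine content depends on tissue composition. Use an echo time near 14 ms, and discard spectra with water linewidths above about 28 Hz.
2. Include both glycine and myo-inositol in a sequence-matched basis from the first fit. Set the upper limit to 4.2 ppm, which takes in myo-inositol's 4.06 ppm resonance.
3. Repeat the fit without glycine and compare residuals at 3.45–3.65 ppm. Do likewise for the hippocampus. Only the cord should clearly benefit from glycine.
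4. Keep estimates whose Cramér-Rao bounds are about 15% or less, and tabulate the animals passing per group. When myo-inositol fails in most, record its change as undetermined, since it may still have risen.
5. Test the assignment on phantoms and in a few scans at an echo time near 30 ms. Scalar coupling suppresses myo-inositol there, whereas glycine remains visible, though weaker.
6. Establish that creatine is stable relative to water before comparing creatine ratios.

An increase in EAE is more plausibly glycine, and should be assigned to myo-inositol only when its other resonances rise as well. Raised glycine indicates altered amino acid metabolism accompanying neuroinflammation. Gliosis does occur in EAE, but showing it takes separate evidence, such as astrocyte and microglial staining.

This interpretation rests on narrow evidence. Adjuvant-only controls would help exclude an effect of the adjuvant itself, and glycine dominance should not be presumed in white matter or human cervical cord.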